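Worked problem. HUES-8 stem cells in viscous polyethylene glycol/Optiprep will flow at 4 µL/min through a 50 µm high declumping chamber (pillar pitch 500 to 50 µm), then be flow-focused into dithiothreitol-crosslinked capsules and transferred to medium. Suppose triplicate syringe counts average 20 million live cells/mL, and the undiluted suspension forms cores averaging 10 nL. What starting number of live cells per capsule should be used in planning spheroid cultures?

The expected loading is the live cell concentration multiplied by the core volume. Since 1 mL is one million nL, 20 million cells/mL is 20 cells/nL. The suspension enters the cores undiluted, so a 10 nL core receives 200 cells.

The count was taken upstream of the pillars, so consider whether shear could kill enough cells to change this. A flow of 4 µL/min is about 0.07 mm³/s. Even if it all passed through one 50 by 50 µm opening, the mean speed would be only about 27 mm/s, with a wall shear rate of roughly 3,000 per second. Assuming a viscosity around ten times that of water, that gives about 30 Pa. The real gaps are narrower than the pitch, but the flow divides among many of them, so stresses of a few to a few tens of pascals are a reasonable rough estimate, lasting milliseconds to tens of milliseconds per gap.

Immediate membrane rupture in such brief exposures generally takes hundreds of pascals or more. The stresses here are comparable to those of pipetting, and single cells about 15 µm across can pass between the pillars while loose clumps are pulled apart. No correction for shear death is warranted.

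Random loading alone gives a standard deviation of about √200, or 14 cells, and residual clumps will widen that spread without shifting the mean. Plan on **about 200 live cells per capsule**.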